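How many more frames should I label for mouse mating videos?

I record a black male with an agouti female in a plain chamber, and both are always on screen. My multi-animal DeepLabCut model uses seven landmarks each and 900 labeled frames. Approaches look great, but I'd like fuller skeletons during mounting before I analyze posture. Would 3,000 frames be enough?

More frames will probably barely help. Multi-animal mode discards points it cannot assemble into overlapping bodies.

Because the coats differ, you can skip assembly. Move your existing labels into a project with `multianimal=False` and fourteen parts named by individual: `male_snout`, `female_snout`, and so forth. After retraining, each part is always predicted, which can yield more correct points during mounts.

A full skeleton can still be wrong, and this trick has had limited testing. On unseen mounts, keep whichever model correctly recovers the larger share of all hand-labeled points.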